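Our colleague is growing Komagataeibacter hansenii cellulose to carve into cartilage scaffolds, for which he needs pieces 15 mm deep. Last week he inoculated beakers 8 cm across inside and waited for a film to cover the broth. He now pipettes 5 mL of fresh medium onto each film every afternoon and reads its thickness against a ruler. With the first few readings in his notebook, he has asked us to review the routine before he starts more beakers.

Restart with woven stainless steel mesh fixed level at the initial broth surface, so the first film grows into it. His feed is only 1 mm deep, yet it can submerge a floating film as it gains weight. New films then form above, and his ruler measures a loose stack.

Use an aperture near 1 mm. Roughly 0.2 mm gives no hold, and 2 mm retains more cellulose at harvest. That choice has only qualitative support from another species, so he should try sizes on either side and cut each harvest to check for sliding layers.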